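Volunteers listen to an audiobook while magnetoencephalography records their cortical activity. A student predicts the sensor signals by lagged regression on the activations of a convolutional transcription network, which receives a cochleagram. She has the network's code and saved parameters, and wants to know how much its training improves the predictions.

**What should she compare the trained network with?**

She should create the same architecture with default initialization, over several seeds, keeping preprocessing but no learned weights or normalization statistics. The benefit is the trained score minus this score.

**Why not permute the trained weights?**

Permutation can erase sound information that a fresh network retains, making training look more valuable. How much is uncertain for her recordings unless she scores both.

**How can she tell that her control works?**

Its early layers should roughly match the same lagged regression fitted directly to the cochleagram.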